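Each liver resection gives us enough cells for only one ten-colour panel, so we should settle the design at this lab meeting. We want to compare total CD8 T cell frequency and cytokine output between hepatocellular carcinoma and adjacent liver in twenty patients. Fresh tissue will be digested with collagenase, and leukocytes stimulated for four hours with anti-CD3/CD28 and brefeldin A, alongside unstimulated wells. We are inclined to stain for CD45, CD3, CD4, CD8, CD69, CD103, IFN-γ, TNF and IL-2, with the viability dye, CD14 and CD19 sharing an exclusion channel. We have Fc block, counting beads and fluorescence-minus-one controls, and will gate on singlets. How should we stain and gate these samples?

Collagenase preparations can clip surface proteins, including CD4 and CD8, but CD8 usually remains resolvable after a mild digestion, and treating paired tissues identically should limit any bias. Anti-CD3 stimulation internalizes CD3 and can obstruct the staining antibody. However, frequency can come from our unstimulated wells, and we are already permeabilizing for cytokines, so internalized CD3 is accessible. Neither calls for a redesign.

Stimulation also induces CD69 within four hours, so it cannot identify resident cells in the wells where we measure cytokine responses. That does not harm a comparison of total CD8 cells, but it makes CD69 our most expendable marker.

The exclusion channel assumes that anything carrying CD14 is unwanted. In human liver, some genuine CD8 T cells acquire CD14 from myeloid cells, and they have a distinctive activation state and cytokine profile, although labs differ on how common these cells are. Fc block will not prevent this staining, because the antibody is binding its real target. We would discard those cells along with dead cells and B cells, with no way to recover them afterwards. If their share differs between tumour and adjacent liver, which is plausible given the different myeloid surroundings, both frequency and cytokine output would be biased. We can be fairly sure of losing some cells, though the size of the bias is uncertain.

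Simply omitting CD14 would make it harder to recognize monocytes stuck to T cells, which can contribute TNF and sometimes pass a singlet gate. Giving it a separate detector lets us inspect those events.

So we should drop CD69 and give CD14 its channel, leaving only viability dye and CD19 in the exclusion channel, and stain CD3 with the cytokines after permeabilization. We then gate singlets, live CD19-negative CD45-positive cells, CD3-positive cells and CD8-positive CD4-negative cells, regardless of CD14. Our one further check is that the CD14-positive fraction has the scatter and pulse width of single lymphocytes, after which it belongs in the totals for both tissues.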